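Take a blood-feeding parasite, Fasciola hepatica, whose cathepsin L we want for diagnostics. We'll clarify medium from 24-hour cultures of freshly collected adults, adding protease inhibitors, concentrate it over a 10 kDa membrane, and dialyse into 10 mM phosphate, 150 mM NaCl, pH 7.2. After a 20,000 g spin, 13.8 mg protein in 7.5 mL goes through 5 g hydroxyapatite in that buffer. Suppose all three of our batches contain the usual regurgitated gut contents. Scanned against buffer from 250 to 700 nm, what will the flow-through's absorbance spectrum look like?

I start with what can absorb in this range. Tryptophan and tyrosine give a band near 280 nm, and cathepsin L has no visible chromophore. Regurgitated gut contents add haem from digested blood, so I expect a brownish load, with a Soret band around 400 nm and weaker absorption between 500 and 650 nm.

My first concern is that this pigment could follow the enzyme. Haem is small, but when aggregated or bound to fluke proteins it survives ultrafiltration and dialysis, and the spin removes only larger particles. It still has to pass the hydroxyapatite, though. Haem carries two propionate groups that can bind surface calcium, and aggregates or large haem-protein complexes offer many contacts at once. Phosphate at 10 mM is a mild competitor, and sodium chloride does little to disrupt calcium coordination. With under 3 mg of protein per gram of mineral, overload also seems unlikely. A strong Soret band would need substantial breakthrough, whereas I expect most pigment to stay on the column.

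My other concern is reading too much into the ultraviolet peak. Other unretained proteins would give much the same band with no cathepsin present. Small protease inhibitors and any phenol red should largely have dialysed away, and nucleic acids should bind the column, so I doubt those will distort it much.

For all three batches, I therefore expect a nearly colourless flow-through with an ordinary protein spectrum: a trough near 250 nm, a maximum at about 278 to 280 nm, a slight shoulder near 290 nm, and close to baseline from roughly 320 to 700 nm. There should be at most a small bump near 400 nm, with the brown colour left on the hydroxyapatite. Comparing A400/A280 before and after the column will show the pigment removal, while confirming cathepsin L requires an immunoblot or mass spectrometry.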